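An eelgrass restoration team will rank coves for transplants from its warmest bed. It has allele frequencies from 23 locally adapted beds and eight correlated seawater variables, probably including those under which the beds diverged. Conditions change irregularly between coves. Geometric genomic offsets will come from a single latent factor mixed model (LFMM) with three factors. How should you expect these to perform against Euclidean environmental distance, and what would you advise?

Model answer: The design has few sampling units and several predictors carrying much the same information. Multiple regression distinguishes such predictors using only the small part of their variation that they don't share, so individual coefficients are imprecise.

Here 23 beds must supply eight coefficients for every SNP. The offset accommodates redundancy when coefficients are accurate, but errors probably enlarge it unevenly, making some hospitable coves look hostile. It may well do worse than Euclidean distance, and the team might wrongly decide that genotype says little about establishment. For eelgrass this is a suspicion, since the evidence is simulated.

The team should fit eight single-variable LFMMs, accepting some double-counting in exchange for steadier estimates. It should standardize the variables, scale the coves identically, and retain all L SNPs passing quality and frequency filters. The eight effect vectors become the columns of B, and a cove differing from the source by d scores dᵀBᵀBd/L. Coves should be favoured if their scores remain low as each bed is dropped from the analysis.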